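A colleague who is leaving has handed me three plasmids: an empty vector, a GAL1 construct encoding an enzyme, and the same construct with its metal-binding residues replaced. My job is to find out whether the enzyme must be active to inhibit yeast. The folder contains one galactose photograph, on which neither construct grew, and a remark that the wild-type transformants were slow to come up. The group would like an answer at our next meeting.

Those transformants would have been selected on glucose, so why were they slow? Perhaps the little enzyme that escapes repression is already harmful. If it is that potent, a mutant with a sliver of activity could stop growth when fully induced. The photograph would then look the same whether catalysis mattered or not.

What I need most is the glucose comparison. I will transform afresh and keep several isolates in selective glucose, avoiding raffinose so that I do not enrich suppressors. Then I will adjust them to an OD600 of 1.0, dilute fivefold, and put 4 µL spots on both sugars for three to five days at 30°C.

If the wild type alone lags behind the vector on glucose in every isolate, I will take that as support for catalytic dependence. If both constructs grow there and fail on galactose, I have no answer yet and need intermediate expression. If both fail on glucose, I need a weaker promoter.

I should also blot for the mutant after a short induction. Its residual activity remains my guess until I assay it.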